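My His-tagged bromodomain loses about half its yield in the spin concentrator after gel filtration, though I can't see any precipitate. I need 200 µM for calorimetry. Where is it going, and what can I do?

Most likely it is sticking to the membrane, or aggregating in the very concentrated layer that forms against it, which often leaves nothing visible. The other possibility is leakage, since a bromodomain is only about 15 kDa and can pass a 10 kDa membrane, especially a damaged one.

To tell these apart, run equivalent fractions of the load, retentate and flow-through on a gel, along with an SDS sample buffer rinse of the emptied membrane. Also measure A280 before and after spinning the retentate for 10 minutes at top speed.

- If the protein is in the membrane rinse, switch membrane material, usually from PES to regenerated cellulose. Use one small, buffer-rinsed device and refill it, because losses grow with surface area.
- If it pellets, or the absorbance at 320 nm is raised, it is aggregating. Spin for five minutes at a time and mix gently in between. Try 300 to 500 mM NaCl, 5% glycerol and 0.5 mM TCEP, with the pH at least one unit from the pI. Cleaving the tag can also help.
- If it is in the flow-through, recover it with a fresh 3 kDa device.

For the next prep, I would use 3 kDa regenerated cellulose with short spins, then rinse the membrane with 100 µL of buffer to recover the film. If losses persist, bind the protein to a small nickel column, step-elute it and dialyze thoroughly, since leftover imidazole gives large heats of dilution.

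You may also need less than you think. About 200 µM is typical for the syringe, but with a soluble ligand you can put 20 to 30 µM protein in the cell and titrate in ligand at ten times that. This suits a Kd up to a few micromolar, while weak acetyl-lysine peptides need more. Either way, make up the ligand in the final dialysis buffer and match any DMSO.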